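A wheat breeder would reasonably suppose that leaves are ready for a hardiness test once the plants have hardened to cold. I read, though, that their fluorescence after freezing and thawing tracks survival better in late winter. Possibly the photosynthetic membranes need real frosts before they represent the whole plant.

My other reading concerns rat insulin-producing cells. Glucocorticoids make them divide early in serum-free culture, but can do nothing when first added around day six, although the cells remain viable. The cause is unknown. Both cases tell me that material can look ready while its history has left it unsuitable.

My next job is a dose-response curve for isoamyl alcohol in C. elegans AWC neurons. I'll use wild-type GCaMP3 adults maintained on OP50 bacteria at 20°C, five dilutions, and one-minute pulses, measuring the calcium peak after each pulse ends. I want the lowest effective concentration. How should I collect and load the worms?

I have settled everything about the stimulus and nothing about the period before it, whose effects could carry through. Time since feeding is my counterpart to weeks of frost or days in a dish. Those examples run in opposite directions, so I need the particular fact: adults straight from food can have essentially no removal response, even at 10⁻³. I could get a flat curve and blame the dilutions.

The mechanism is open and labs report different outcomes, so I'll check ours. At 10⁻⁴, I'll test ten fresh animals each after 0, 15, 30, 60 and 120 minutes on food-free plates, with odorless recordings to reveal spontaneous activity. Then I'll give every dilution the shortest fast that yields consistent responses, timed from leaving food to stimulation.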